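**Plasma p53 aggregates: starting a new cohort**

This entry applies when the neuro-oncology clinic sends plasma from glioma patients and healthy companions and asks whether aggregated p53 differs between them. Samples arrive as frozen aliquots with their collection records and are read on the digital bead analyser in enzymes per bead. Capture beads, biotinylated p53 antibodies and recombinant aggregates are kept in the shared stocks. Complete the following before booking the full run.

1. Capture with DO-1, because it binds folded and unfolded p53.
2. Prepare PAb240 as the preferred detector, because its epitope appears on unfolding. Detecting with DO-1 makes controls read high, probably through native dimers and tetramers.
3. Try both detectors on at least ten cases and ten identically collected controls. Recombinant aggregates alone would steer you towards DO-1.
4. Select for group separation and near-blank controls, since a brighter signal may merely reflect normal p53.
5. Record that unfolded monomers may contribute, because PAb240 binds them too.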